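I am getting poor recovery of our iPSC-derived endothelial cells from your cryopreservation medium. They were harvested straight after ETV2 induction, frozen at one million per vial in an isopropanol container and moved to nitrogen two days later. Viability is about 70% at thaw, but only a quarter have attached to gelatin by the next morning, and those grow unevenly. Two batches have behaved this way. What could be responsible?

The likeliest cause is freezing straight after induction, when the cells are fragile. Viability at thaw misses the apoptosis that follows overnight. Try expanding them for three to five days in endothelial medium with VEGF, then freezing at about 80% confluence.

Gelatin may also be too weak a substrate. Split one existing vial between gelatin and fibronectin (10 µg/ml), each with and without 10 µM Y-27632 overnight, at about 40,000 viable cells/cm². Good rescue means your remaining stock is usable.

Your cooling method sounds fine, but minimise time in freezing medium, thaw quickly and dilute gradually. Next batch, replate some cells unfrozen too. If those also fail, suspect harvesting or coating. If only frozen cells fail even after expansion, compare another freezing medium and send us your lot number.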